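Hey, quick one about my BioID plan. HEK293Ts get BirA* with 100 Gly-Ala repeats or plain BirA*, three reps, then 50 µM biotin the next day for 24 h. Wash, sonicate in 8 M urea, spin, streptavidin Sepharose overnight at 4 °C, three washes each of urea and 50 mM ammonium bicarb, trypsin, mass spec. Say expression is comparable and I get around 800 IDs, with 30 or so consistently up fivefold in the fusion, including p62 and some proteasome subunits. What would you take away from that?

I'd read that as a selective poly-GA neighbourhood of about 30 proteins, with p62 and the proteasome pointing to protein degradation machinery gathering around it. Fivefold across three replicates, against free BirA* at comparable expression, is a solid enrichment.

The thing I'd ask about with any streptavidin pull-down is whether background could be driving the result. You'll certainly see the naturally biotinylated carboxylases (pyruvate, acetyl-CoA, propionyl-CoA and methylcrotonyl-CoA), probably near the top by intensity, along with keratins, ribosomal proteins and other abundant things that stick to beads. To mislead you, they would have to either differ systematically between the samples or crowd out the labelled proteins. Both arms share the same cells, biotin, beads and washes, so that background should sit near a ratio of one. Lysing and washing in 8 M urea also removes most noncovalent passengers. And swamping would mainly cost you weak hits, whereas you're seeing 800 proteins and a reproducible set that stands well clear of the rest. Having most of the list unchanged is just what you'd expect from shared background plus general labelling by the ligase.

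So the straightforward reading holds. Those 30 or so proteins are preferentially near the poly-GA fusion, within roughly 10 nm of the ligase at some point during the 24 h of labelling. That covers both direct binders and close neighbours, so I'd call them poly-GA-proximal proteins. Finding p62 together with several proteasome subunits makes biological sense for an aggregation-prone protein, and fits recruitment of an autophagy cargo receptor and proteasomes to poly-GA assemblies.

I'd run it as planned, rank the hits by enrichment and consistency, and take p62, a proteasome subunit and the most interesting unfamiliar names forward to see where they sit and whether they affect poly-GA aggregation or clearance.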